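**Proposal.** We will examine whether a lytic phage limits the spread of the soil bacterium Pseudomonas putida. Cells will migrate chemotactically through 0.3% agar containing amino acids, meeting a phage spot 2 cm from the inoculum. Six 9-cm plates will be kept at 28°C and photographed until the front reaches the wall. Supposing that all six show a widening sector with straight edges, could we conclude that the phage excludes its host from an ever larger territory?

**Review.** The claim concerns unlimited distances, while the observation stops after a few centimetres. A system with slow feedback can look settled over such a span, because the influence that will redirect it is still developing. Replicates all share that limit.

These bacteria navigate by gradients that their own feeding creates. Killing should leave a pool of amino acids beside each surviving flank, giving it a reason to turn inward. You could therefore report lasting exclusion when the phage has only opened a temporary gap.

In E. coli, straight sector edges can be just such a passing stage. Leftover attractant brings the flanks together roughly 15 cm out, and a narrow infection then accompanies the restored front. I suspect similar closure in P. putida, although neither the distance nor the persistence of infection can be assumed.

The small plates support only a claim of early clearing. To go further, use hosts passaged to a stable migration speed, start them in the corner of a 24-cm plate, and cover with mineral oil, checking that this aerobe still migrates well beneath it. Image for about 48 hours, or longer if it is slow. Plot gap width at the front against time. A peak followed by a decline would contradict continued exclusion, and a steady state requires both a plateau and matching infection and front speeds.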